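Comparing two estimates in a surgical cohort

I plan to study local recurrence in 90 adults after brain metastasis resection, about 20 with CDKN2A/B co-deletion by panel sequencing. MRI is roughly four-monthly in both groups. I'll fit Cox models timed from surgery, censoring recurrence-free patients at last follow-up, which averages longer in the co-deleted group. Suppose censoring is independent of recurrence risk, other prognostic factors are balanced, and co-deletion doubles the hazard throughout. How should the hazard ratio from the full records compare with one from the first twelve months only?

Longer follow-up gives the co-deleted group more opportunity to record recurrences, which would bias a comparison of crude proportions. A Cox model, however, compares each patient who recurs only with those still under observation at that same time after surgery. With independent censoring, extra follow-up creates no spurious association, and recurrences after the last comparison patient has left contribute essentially nothing to the hazard ratio.

Four-monthly MRI records recurrences later than they arise, but the delay is similar in both groups and should blur the estimate only slightly. Truncation at twelve months would change the quantity being estimated if the effect varied over time, but here the hazard is doubled throughout.

Both analyses should therefore estimate a hazard ratio of about 2, with no systematic inflation from using the full records. The twelve-month estimate will usually be less precise because it discards later events. As a rough illustration, 30 recurrences, a third of them in co-deleted patients, would give a 95% interval of about 0.9 to 4.3 around an estimate of 2. The two estimates may differ noticeably by chance, although they share their early events, and the full records are the better primary analysis.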